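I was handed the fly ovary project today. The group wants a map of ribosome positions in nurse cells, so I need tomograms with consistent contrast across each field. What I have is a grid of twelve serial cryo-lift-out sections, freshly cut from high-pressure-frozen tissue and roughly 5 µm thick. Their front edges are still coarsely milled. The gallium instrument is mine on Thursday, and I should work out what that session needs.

My map needs lamellae without thickness streaks. I could polish the fronts gently and coat them, but the beam would enter through bare tops, probably carving grooves that the coating would inherit.

So I will put organometallic platinum on the tops first, for around 20 seconds. Only then will I polish each front, at 1 nA, and give it a 60-second coat, aiming for continuous protection during thinning. Other labs report mixed success, so I will examine a trial lamella by cryo-TEM for platinum gaps and streaks before committing the rest.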